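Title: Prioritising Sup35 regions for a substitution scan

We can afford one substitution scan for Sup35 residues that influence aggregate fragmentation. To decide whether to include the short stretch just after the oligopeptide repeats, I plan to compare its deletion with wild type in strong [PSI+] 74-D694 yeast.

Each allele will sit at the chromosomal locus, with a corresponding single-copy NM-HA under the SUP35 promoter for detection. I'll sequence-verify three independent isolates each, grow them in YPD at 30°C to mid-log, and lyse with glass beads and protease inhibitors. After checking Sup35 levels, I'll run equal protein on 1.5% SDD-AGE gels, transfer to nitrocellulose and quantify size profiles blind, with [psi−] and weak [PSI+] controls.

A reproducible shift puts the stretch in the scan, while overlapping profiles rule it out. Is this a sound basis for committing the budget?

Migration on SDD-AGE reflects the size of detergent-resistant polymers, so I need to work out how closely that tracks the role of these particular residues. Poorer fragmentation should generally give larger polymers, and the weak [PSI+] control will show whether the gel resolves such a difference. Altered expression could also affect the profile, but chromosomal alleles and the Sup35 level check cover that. That leaves the reporter. NM-HA enters the very polymers I am measuring, so could it change their size? I would not predict much effect from a single matching copy. There is limited experimental evidence, though, that the fragment can abolish the slight enlargement caused by deleting this stretch. That does not hold for every mutant, and the mechanism is unproven.

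If I changed nothing, I would probably see overlapping profiles in all three isolates, matched Sup35 levels, monomer in [psi−] and larger polymers in weak [PSI+]. It would look like a well-controlled negative, and I would drop a relevant region from our only scan. Yet all I would have shown is no detectable difference in the presence of NM-HA.

I would therefore base the decision on wild-type and deletion strains without NM-HA, using three isolates each on the same 1.5% gels and an anti-Sup35 antibody that recognises both proteins. A reproducible shift there, even a small one, puts the stretch in the scan, whatever the tagged strains show.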